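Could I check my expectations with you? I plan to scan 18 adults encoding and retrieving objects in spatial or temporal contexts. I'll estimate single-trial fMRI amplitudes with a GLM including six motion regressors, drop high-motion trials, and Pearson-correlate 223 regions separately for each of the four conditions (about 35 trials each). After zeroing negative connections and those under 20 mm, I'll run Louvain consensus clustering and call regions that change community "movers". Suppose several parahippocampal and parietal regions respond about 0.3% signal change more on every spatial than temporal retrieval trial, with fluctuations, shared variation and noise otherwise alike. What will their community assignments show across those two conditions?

If I imagine this ending with a misleading list of movers despite clean motion checks, my first suspect is stronger activation masquerading as stronger coupling. But Pearson correlation subtracts each region's mean within each condition, so adding 0.3% to every spatial trial cancels exactly, even when several regions share the increase. To matter, the extra response would have to vary across trials or alter the ratio of shared fluctuation to noise, and you've stipulated that those are alike.

What motion checks really can't see is sampling error. With 35 trials, a weak correlation has a standard error of roughly 0.17 per person, or about 0.04 averaged over 18 people before individual differences. That can flip a region sitting near a community boundary. Consensus clustering steadies Louvain's randomness, but it can't remove noise in the input matrix.

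So I expect those parahippocampal and parietal regions to keep the same community assignments in spatial and temporal retrieval, apart from chance flips that the 0.3% increase makes no more likely. The difference will appear in an activation contrast. I'd judge any apparent movers against shuffled condition labels, subtracting each condition's mean first so that the offset doesn't create covariance in the shuffled sets.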